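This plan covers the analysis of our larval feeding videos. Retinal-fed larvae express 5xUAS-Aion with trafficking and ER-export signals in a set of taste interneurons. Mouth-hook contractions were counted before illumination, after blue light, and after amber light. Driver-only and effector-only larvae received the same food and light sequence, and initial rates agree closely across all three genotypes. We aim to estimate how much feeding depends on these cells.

We will use the ordinary within-animal comparison. It would understate the cells' role if the opsin had already depressed feeding, a risk when Aion with these signals is expressed at 20xUAS. Our larvae carry 5xUAS and begin at control rates, so expression needs no adjustment.

For each larva, we will subtract the initial rate from the rate after blue light. We will compare the mean change with that of each control and report confidence intervals. Rates after amber light will show whether feeding recovers.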